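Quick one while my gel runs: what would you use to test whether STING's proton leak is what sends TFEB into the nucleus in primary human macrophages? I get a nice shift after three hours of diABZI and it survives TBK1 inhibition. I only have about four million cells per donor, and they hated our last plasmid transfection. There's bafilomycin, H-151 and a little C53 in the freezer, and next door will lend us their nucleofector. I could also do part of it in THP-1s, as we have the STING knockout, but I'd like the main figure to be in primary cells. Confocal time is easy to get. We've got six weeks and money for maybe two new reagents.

I'd use C53, added after STING reaches the Golgi, for the main figure, backed by ATG16L1 knockout with Cas9 RNPs, which monocytes tolerate much better than plasmids. Spend your money on Cas9 protein and synthetic guides, including a control.

1. Find the Golgi peak by staining STING and GM130 at 0, 30, 60, 90 and 120 minutes of diABZI. C53 given before or with agonist can trap STING short of the Golgi even while pSTING stays strong. That may not hold in macrophages, so include simultaneous addition to check.

2. Image in 96-well plates at 25,000 cells per well, which also stretches your C53. Run vehicle, diABZI, C53 and both in triplicate for your usual three hours, adding 10 µM C53 at the Golgi peak, before TFEB moves. C53 alone matters because it is also an agonist. Score nuclear to cytoplasmic TFEB per cell, with four or five donors as your replicates. Check by confocal that STING still activates, reaches the Golgi and leaves it by staining pSTING, STING and GM130. If trafficking falls, losing TFEB can't be pinned on the leak alone.

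3. Borrow monensin or Torin1 for a bypass control. Monensin (try 1 to 10 µM) is the better one because it supplies a proton leak independently of STING, while 250 nM Torin1 simply shows TFEB can still move. Both should work despite C53. These three steps need about 1.5 million cells.

4. Nucleofect the remaining cells as fresh monocytes with ATG16L1 or control RNPs, about a million each, then differentiate for six or seven days and confirm loss by blot. Start with your next donor to leave time for a retry. Losing the diABZI response while keeping the Torin1 response implicates the ATG8 lipidation pathway downstream of the leak.

If editing goes badly, try SopF mRNA, which blocks ATG16L1 recruitment by the V-ATPase. Use the knockout and parental THP-1s for a supporting STING dependence panel.

I'd skip bafilomycin because it sends TFEB into the nucleus by itself, and H-151 because it doesn't isolate channel activity. If delayed C53 blocks the shift with trafficking intact, monensin bypasses it and ATG16L1 is required, you have a strong case.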